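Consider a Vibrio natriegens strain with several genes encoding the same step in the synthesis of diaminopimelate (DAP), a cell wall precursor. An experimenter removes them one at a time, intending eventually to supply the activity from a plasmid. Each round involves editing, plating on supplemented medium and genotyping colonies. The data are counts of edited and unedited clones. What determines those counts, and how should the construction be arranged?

A deletion is counted only if its carrier forms a colony. The expected count is therefore M = N × e × s, where N is the number of cells treated, e is the editing probability and s is the probability of outgrowth.

Outgrowth requires C + P + U ≥ D. Here C, P and U are the DAP supplies supported by chromosomal genes, plasmid genes and uptake, and D is the minimum demand.

Early deletions leave C sufficient, so their success reveals nothing about U. The last deletion sets C to zero. Without a plasmid, growth then requires U ≥ D. This holds in DAP-fed E. coli but apparently fails in V. natriegens. With s near zero, improving N or e achieves almost nothing.

It follows that P must meet demand before C vanishes. Introduce a constitutive complementing gene lacking the guide target and homology arms, delete the last chromosomal copy while selecting for both plasmids, and verify by flanking PCR and sequencing.

Low U is inferred from failed constructions in one background and has not been measured. To test rescue, shut off a tightly regulated complementing copy and vary DAP, with lysine, threonine and methionine supplied.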